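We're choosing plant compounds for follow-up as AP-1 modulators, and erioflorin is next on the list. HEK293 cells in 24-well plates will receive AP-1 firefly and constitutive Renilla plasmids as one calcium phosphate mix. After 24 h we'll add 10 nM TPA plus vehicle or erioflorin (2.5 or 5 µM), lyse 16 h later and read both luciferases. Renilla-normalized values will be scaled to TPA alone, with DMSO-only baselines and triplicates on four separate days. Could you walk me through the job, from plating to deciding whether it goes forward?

Take erioflorin forward if it reproducibly lowers TPA-induced, Renilla-normalized AP-1 activity, ideally more at 5 than at 2.5 µM. Your design can support that decision.

1. Plate roughly 50,000 to 100,000 cells per well, aiming for about half confluence the next day. Include untransfected wells for background.
2. Make one calcium phosphate mix per experiment, with roughly ten times more firefly than Renilla plasmid, and distribute it evenly. Change the medium gently after 6 to 16 h.
3. At 24 h, treat triplicates with DMSO alone, TPA plus vehicle, or TPA plus each erioflorin dose. Match DMSO throughout, preferably at 0.1% or less.
4. After 16 h, look over the cells, rinse gently and lyse in about 100 µl of passive lysis buffer. Read firefly and then Renilla.
5. Subtract background, calculate each well's ratio and average the triplicates. Set that day's TPA-alone mean to 100%, and confirm clear induction over DMSO.
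6. Treat the four days as your replicates. Compare each dose with TPA alone using log ratios before scaling, paired by day, and report effects with confidence intervals.

Could erioflorin plus TPA simply poison the cells and look like an inhibitor? Both reporters enter largely the same cells in one precipitate, so cell loss lowers both signals and mostly cancels in the ratio. Poisoning severe enough to distort that ratio should show up as a collapse in the raw Renilla counts you already collect. Firefly falling while Renilla holds up can therefore be read as reduced AP-1 reporter activity.

Set your threshold beforehand. A reasonable choice is at least a 30% reduction at 5 µM, in the same direction on all four days, with a confidence interval excluding no change. If erioflorin meets it, proceed to a full dose-response curve. If the ratios stay near TPA alone, move to the next compound.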